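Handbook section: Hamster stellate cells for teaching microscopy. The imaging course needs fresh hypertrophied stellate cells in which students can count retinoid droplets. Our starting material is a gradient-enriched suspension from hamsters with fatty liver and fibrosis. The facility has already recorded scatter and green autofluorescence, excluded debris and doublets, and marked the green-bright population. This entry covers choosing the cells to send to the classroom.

1. Display side scatter linearly, preferably from the 561 nm laser, because logarithmic scaling compresses the bands.
2. Test-sort the medium and high bands and inspect both. This guidance comes from limited mouse work and is untested in hamsters.
3. Cap side scatter where opaque cells begin to dominate. The most granular events look promising, but tend to emerge diffusely fluorescent, without countable droplets.
4. Collect the medium band for use that day. Sort at least double your requirement, before losses, because only about half may be intact.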